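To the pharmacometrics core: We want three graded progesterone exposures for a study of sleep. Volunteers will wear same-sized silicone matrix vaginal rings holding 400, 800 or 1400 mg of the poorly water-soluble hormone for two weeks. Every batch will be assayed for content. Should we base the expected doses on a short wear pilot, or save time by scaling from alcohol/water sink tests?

Reply: Uneven manufacture is the usual worry, but your content assays cover that. My concern is that you will release material into very little liquid. Whatever isn't cleared promptly collects and can hold back its source. Certain nickel-based glucose electrodes fade over repeated scans, possibly because their own product stays on the metal.

Your rings will sit in under a millilitre of fluid, which can apparently saturate with progesterone despite continuous absorption. Above a threshold loading, release stops rising, although sink tests still separate the rings. You could give three nearly equal doses and conclude that dose doesn't affect sleep.

Choose the pilot. Run aqueous release tests beforehand, taking overlapping curves as a warning of that ceiling. Then assay the drug left in worn rings at every loading, and find a separate factor for each that slows its fitted sink curve to match the mass released. If those masses coincide, pilot lower loadings before assigning your groups.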